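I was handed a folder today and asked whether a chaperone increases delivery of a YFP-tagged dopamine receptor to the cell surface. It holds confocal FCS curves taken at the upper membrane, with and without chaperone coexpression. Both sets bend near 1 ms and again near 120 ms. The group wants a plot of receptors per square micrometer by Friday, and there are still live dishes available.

Density comes from amplitude, so I first need to know whose fluctuations I am counting. The focus is about 2 µm deep, and the membrane is only about 10 nm thick. Receptor on internal membranes could produce the early bend. If I absorb that into blinking, I will count undelivered receptors as delivered, confounding the very thing the chaperone might change.

I will use:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

Calibration fixes the axial ratio s, and τT starts at 5–10 µs, staying far below τfast.

The evidence for this assignment comes from adrenergic receptors, so those spare dishes matter. I will double the pinhole diameter in both conditions. Diffusion should take longer, and an unmoved τfast would send me back to photophysics. Focusing inward should also raise f without changing either diffusion coefficient.

If that holds, the apparent surface density is (1 − f)N/(πw₀²), with w₀ the lateral radius. My caption must say that this assumes equal brightness in both pools, which could fail if several receptors travel together.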